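A malaria researcher would naturally assume that a blot band present in edited parasites, and absent from their parent, is the newly tagged protein. But I read that the editing enzyme Cas9 can linger, carrying the same tag. A band near 95 kDa, probably a piece of it, can make a similarly sized target seem to survive knockout.

What I take from this is that a signal at the right size may have several contributors, all booked to the one being sought. Now for my own job.

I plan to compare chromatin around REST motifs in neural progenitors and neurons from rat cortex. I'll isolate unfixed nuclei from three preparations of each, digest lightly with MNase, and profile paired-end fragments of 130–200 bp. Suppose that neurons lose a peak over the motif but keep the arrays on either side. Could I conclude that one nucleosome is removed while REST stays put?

My window is the band position, the nucleosome is the intended protein, and the REST complex could be the uninvited contributor. In cultured cells, bound REST sites can give 122–137 bp fragments, which overlap my window. I might therefore overcount nucleosomes in progenitors and call factor loss eviction. Surviving arrays wouldn't prove continued binding either. Since labs disagree and my material differs, this remains a suspicion.

I'll test it by plotting length against midpoint position in progenitors. My starting windows for both cell types will be 162–188 bp for flanking nucleosomes and 122–137 bp for the centre, leaving out the 147 bp class. Unlike stray Cas9, the central signal interests me, so I'll keep following it. Before concluding what has gone, I'll need REST ChIP in both cell types and H3 ChIP after light and heavier digestion.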